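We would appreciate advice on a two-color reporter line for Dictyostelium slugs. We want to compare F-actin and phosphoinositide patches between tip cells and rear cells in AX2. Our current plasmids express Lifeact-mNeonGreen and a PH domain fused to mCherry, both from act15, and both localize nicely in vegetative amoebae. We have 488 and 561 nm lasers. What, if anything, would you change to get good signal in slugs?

Most people would try the existing plasmids and switch promoters if the slugs looked dim. Although coaA gives more uniform slug expression than act15, it will not fix the main risk here. When its C-terminus is free, mNeonGreen can work in amoebae and yet lose most of its brightness during development.

1. Reverse the actin probe so that it reads mNeonGreen, linker, Lifeact, stop. This change matters most. For any green-channel probe that needs its tag last, use Achilles.
2. Replace mCherry, which can aggregate in slugs, with mScarlet-I.
3. Verify the loss in your own hands, as results from other groups are mixed. Compare both Lifeact orientations with an Achilles version under one vector, promoter and set of imaging conditions. Achilles with Lifeact still needs validation too.
4. Image growing cells and the tips and rears of about ten fully labeled slugs per construct. Subtract background and calculate retention as the slug median divided by the growing-cell median. Reject designs that fall far below Achilles.
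5. Check for aggregates and confirm localization independently before comparing tip and rear cells.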